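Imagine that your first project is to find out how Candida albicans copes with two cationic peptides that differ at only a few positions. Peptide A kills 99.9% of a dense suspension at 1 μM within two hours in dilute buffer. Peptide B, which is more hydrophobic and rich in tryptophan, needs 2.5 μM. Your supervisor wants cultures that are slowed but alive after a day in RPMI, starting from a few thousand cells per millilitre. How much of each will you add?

Measure each peptide separately under the conditions in which you will use it. Set up twofold dilutions from roughly 0.4 to 100 μM with your final medium, inoculum and incubation time. Find the concentration that suppresses XTT reduction by 90%, and begin at a quarter to a half of that.

Many of you wanted to add ten times more of both, because salt weakens cationic peptides. But salt does not weaken them equally. A may lose so much activity that inhibiting growth takes tens of times its buffer value. B may lose only a little. Now remember what else has changed. You have far fewer cells, they are exposed much longer, and you are asking for inhibition instead of a thousandfold kill. Together, those changes can erase B's penalty. Its sublethal dose could lie below 2.5 μM, and the ranking would reverse.

The link to tryptophan is a correlation from very few peptides, so check it by testing killing in saline. And before harvesting, verify reduced but substantial growth and mostly intact membranes.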